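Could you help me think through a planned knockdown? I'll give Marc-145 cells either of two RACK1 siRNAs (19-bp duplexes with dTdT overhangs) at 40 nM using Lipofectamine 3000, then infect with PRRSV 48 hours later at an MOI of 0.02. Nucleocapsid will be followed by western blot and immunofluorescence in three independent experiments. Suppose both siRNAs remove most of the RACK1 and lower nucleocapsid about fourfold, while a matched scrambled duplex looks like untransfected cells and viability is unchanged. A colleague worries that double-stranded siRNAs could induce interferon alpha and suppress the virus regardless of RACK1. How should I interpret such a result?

Using siRNA in mammalian cells relies on the duplex being short enough to largely escape double-stranded RNA sensors. These reagents meet that condition. PKR needs roughly 30 base pairs for efficient activation, MDA5 prefers much longer RNA, and RIG-I favours blunt ends bearing a 5′ triphosphate, which synthetic duplexes with dTdT overhangs lack. Certain siRNA sequences do induce interferon alpha through TLR7, but mainly in specialised immune cells, whereas Marc-145 is a monkey kidney epithelial line.

A modest interferon response could still matter, because infection at an MOI of 0.02 compounds small effects over several cycles. However, a response to the lipid or to duplex RNA in general would also lower nucleocapsid in the scrambled control. A sequence-specific response, or off-target silencing, would have to occur to a similar degree with both RACK1 sequences while sparing the control, which is unlikely.

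The result is best read as showing that RACK1 supports efficient PRRSV infection in Marc-145 cells, although nucleocapsid levels alone do not identify the step affected. Interferon induction by the duplexes is an improbable explanation. Measuring ISG15 or MX1 transcripts at the time of infection would answer the colleague directly, but the interpretation need not wait for it.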